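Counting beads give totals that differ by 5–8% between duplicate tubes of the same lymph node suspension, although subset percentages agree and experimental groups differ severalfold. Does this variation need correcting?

No, 5–8% between duplicates is normal for bead counting and is negligible beside severalfold group differences. Totals carry the error from pipetting both cells and beads, whereas percentages don't depend on either volume, which is why they agree better.

Average the duplicates, treat each mouse as one data point and carry on. Keep vortexing the beads just before dispensing, adding them after the last wash and collecting at least 1,000 bead events. I'd only revisit it if duplicates began differing by more than about 15–20%, or counts drifted steadily through a run.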